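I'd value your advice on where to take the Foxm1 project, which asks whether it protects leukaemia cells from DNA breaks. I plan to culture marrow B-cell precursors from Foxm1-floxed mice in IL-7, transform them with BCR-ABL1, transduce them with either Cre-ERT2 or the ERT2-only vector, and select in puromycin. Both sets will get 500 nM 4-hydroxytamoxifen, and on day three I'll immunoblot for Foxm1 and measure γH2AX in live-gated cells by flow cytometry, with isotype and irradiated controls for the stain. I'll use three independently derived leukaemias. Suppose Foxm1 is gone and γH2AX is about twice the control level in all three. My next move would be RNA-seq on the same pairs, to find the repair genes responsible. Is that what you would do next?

I'll start by asking what each arm actually receives. Both get virus, puromycin, solvent and 4-hydroxytamoxifen, so their side effects should largely cancel, and 500 nM is an ordinary dose. But only one arm gets an active recombinase in its nucleus, and Cre's job is to cut DNA.

Besides the intended loxP sites, Cre acts at cryptic sites in the mouse genome, producing breaks, γH2AX and growth arrest without any floxed gene. Could that reach twofold? Here it readily could. Viral expression is high, activation lasts three days, and the cells are rapidly dividing lymphoid precursors already stressed by BCR-ABL1. The ERT2-only vector misses this entirely. Three independent leukaemias would all reproduce it, the immunoblot only confirms deletion, and the staining controls only show that the antibody works. Live gating does not help much, because damaged cells keep intact membranes for some time.

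I also wonder about cell-cycle position. Both Foxm1 loss and Cre can accumulate cells in G2, where more DNA means more γH2AX per cell. That could supply part of the rise, and early apoptosis could add to it, so I would include DNA content and cleaved caspase-3 in the stain.

So I would hold off on RNA-seq. The result could not yet distinguish Foxm1 protection from Cre damage, and sequencing those pairs would carry the same ambiguity. I would first put Cre-ERT2 and ERT2 into BCR-ABL1 leukaemias from non-floxed littermates, matching Cre expression, dose and timing. I expect Cre alone to raise γH2AX, although only that test can say by how much. I would also try a short tamoxifen pulse with recovery, and rescue with Foxm1 cDNA. If floxed cells show a rescuable excess over Cre-active wild-type cells, I would then sequence, using that Cre-active comparison.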